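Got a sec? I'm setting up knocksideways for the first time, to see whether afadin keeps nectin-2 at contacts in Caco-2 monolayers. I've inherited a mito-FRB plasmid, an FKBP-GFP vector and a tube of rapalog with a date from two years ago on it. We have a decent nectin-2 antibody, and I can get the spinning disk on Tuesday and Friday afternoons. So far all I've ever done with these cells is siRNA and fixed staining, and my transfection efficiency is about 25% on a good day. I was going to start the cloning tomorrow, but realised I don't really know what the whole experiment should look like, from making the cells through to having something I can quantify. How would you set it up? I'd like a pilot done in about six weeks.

I'd deplete endogenous afadin with siRNA, replace it with siRNA-resistant afadin-FKBP-GFP, then reroute that and stain for nectin-2. Untagged afadin can hide an effect, but include undepleted wells too. Rerouting a scaffold can sometimes disrupt the untagged pool's complexes as well, though that's uncertain for afadin, so stain for total afadin at contacts. Transient transfection will do for the pilot, since 25% should give enough expressing pairs alongside untransfected cells.

Before cloning, sequence the mito-FRB, because the rapalog AP21967 needs the T2098L variant. Ideally it also carries a red tag. Order fresh rapalog and an afadin antibody.

- In weeks 1 and 2, clone full-length afadin without its UTRs, so a 3' UTR siRNA spares it. Meanwhile, confirm knockdown and test mito-FRB with empty FKBP-GFP, which should reach mitochondria within minutes of adding 500 nM rapalog.
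- In week 3, reverse transfect with 20 nM siRNA on glass, add the plasmids next day at about 3:1 in favour of mito-FRB, and image two or three days later. Check that the fusion is junctional and nectin-2 looks normal.
- In week 4, film rerouting every minute or two for an hour at 37°C, aiming for at least 70% loss from contacts. Junctional afadin may leave slowly, so let this set your time points.
- In weeks 5 and 6, run three repeats, fixing at roughly 0, 15, 60 and 180 minutes. Make sure one sample falls just as afadin clears, since a released partner can return within an hour. Include vehicle and rapalog-treated FKBP-GFP controls. Use Tuesdays for fixed samples and Fridays for live work.

Measure background-subtracted junctional nectin-2 relative to untransfected contacts in the same field, aiming for 20 to 30 contacts per condition and treating each repeat as one n. Disruption may spread to neighbours, so take reference contacts several cells away and check that they match vehicle wells. Choose pairs where both cells express modestly, since an unaffected neighbour could hold nectin-2 in place. Outline contacts with far-red E-cadherin, which also shows whether the whole junction is failing.

If rerouting is incomplete, choose cells with less afadin and more mito-FRB. If pairs are too scarce, make sorted piggyBac pools, allowing another month. A homozygous knock-in is the cleanest long-term option.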